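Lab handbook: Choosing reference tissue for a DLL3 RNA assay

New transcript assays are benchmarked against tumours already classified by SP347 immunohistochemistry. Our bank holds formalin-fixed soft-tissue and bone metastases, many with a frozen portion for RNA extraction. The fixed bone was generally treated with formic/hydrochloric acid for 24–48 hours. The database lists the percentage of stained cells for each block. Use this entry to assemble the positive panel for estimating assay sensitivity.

The usual first move is to pull every stained block, but false reference positives would make a good assay look insensitive.

1. Check decalcifier and duration, because prolonged strong acid can create membranous staining in negative cells.
2. Review localisation, because genuine DLL3 is typically granular and cytoplasmic.
3. Mark membranous-only blocks with that exposure "indeterminate, possible decalcification artefact". Exclude them from both positive and negative panels, since acid also weakens true signal.
4. Reclassify them only from undecalcified or validated, gently decalcified tumour, because restaining cannot reverse the damage and the limited cell-line evidence cannot decide individual cases.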